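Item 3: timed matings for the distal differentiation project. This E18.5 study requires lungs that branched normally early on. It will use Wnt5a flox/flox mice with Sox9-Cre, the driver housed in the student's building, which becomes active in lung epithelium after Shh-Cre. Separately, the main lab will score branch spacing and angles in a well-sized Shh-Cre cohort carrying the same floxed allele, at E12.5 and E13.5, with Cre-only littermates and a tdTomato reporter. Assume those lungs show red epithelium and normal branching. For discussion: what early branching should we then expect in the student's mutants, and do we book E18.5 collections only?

Red epithelium and normal branching in the Shh-Cre cohort would suggest that early branching tolerates loss of epithelial Wnt5a. The cohort is well sized, the floxed allele is shared, and Cre-only littermates account for the driver itself. Reporter activation does not prove complete deletion, but even granting that, does the result transfer to the student's mice?

The tempting argument is that Sox9-Cre acts later, so it can only do less early damage. That holds if the cells it targets are a subset of those targeted by Shh-Cre. The stated timing, however, concerns only the epithelium. Sox9 is also expressed in mesenchyme, including the cartilage precursors around the trachea and bronchi, and in skeletal progenitors elsewhere. Cre permanently alters every descendant of those cells.

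Would that matter for this gene? Wnt5a is expressed in the mesenchyme of the developing airway and lung, and its product is secreted and helps shape tissue outgrowth. The student's cross could therefore remove a source that remains intact in every Shh-Cre embryo. How much the Sox9 lineage overlaps the relevant mesenchyme, and how early, is uncertain for this line. Altered branching is thus a real risk, though not a prediction, and the main lab's experiment could be flawless without addressing it.

Could the E18.5 lungs settle the matter themselves? By then, early spacing and angles are obscured by further branching and sacculation. A distal defect might reflect either a direct role in differentiation or an earlier architectural fault, which is exactly the ambiguity the project needs to exclude.

We should treat early branching in the student's mutants as unknown and book E12.5 and E13.5 collections from the Sox9-Cre cross itself, scored against Cre-positive controls with the main lab's method. If branching is normal, the E18.5 study goes ahead, remembering that deletion may extend beyond the epithelium. If it is abnormal, the student should move to an inducible epithelial driver activated after early branching before committing to the late collections.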